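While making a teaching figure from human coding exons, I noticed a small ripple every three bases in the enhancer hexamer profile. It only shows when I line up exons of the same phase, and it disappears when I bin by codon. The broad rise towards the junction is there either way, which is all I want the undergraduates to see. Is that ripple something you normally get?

Yes, that's normal. The three codon positions have different base compositions, so enhancer hexamers match more often in some reading frames than others. Lining up exons of the same phase keeps those frames in register, while mixing phases or binning by codon averages the ripple away.

For the undergraduates, I'd use the codon-binned version, since it shows the rise towards the junction without the distraction. A caption such as "Enhancer hexamer frequency, averaged in three-base bins" is all it needs. Keep the unbinned plot as a spare slide if you'd like to show that the same sequence carries both protein and splicing information.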